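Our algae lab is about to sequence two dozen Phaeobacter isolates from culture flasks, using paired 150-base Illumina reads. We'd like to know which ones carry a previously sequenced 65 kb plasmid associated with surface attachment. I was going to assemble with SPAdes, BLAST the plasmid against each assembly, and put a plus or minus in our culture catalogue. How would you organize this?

A short-read assembly can lack an entire plasmid that its reads are sufficient to reconstruct. This is known for SPAdes with E. coli, where the plasmid vanishes from the graph as well as the contigs. The rate may differ in Phaeobacter, but treat an empty BLAST result as unresolved there too.

Keep the pluses from your search. For every other isolate, strip adapters, quality-trim to Phred 20 and run plasmidSPAdes on the pairs with its defaults. In E. coli, that brings back roughly half of the omitted plasmids.

Compare each bin, meaning the contigs assigned to one plasmid, with your reference in QUAST. Divide aligned length by 65 kb for recall, and by bin length for precision, which penalizes stray chromosomal sequence. Award a plus when their harmonic mean reaches 0.95.

A failed reconstruction settles nothing, so map the leftover isolates' reads to the reference. Catalogue almost complete coverage that includes plasmid-specific regions as "likely present". Replace your minus with "not detected in the reads", and use it where the chromosome is well covered and those regions have no reads.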